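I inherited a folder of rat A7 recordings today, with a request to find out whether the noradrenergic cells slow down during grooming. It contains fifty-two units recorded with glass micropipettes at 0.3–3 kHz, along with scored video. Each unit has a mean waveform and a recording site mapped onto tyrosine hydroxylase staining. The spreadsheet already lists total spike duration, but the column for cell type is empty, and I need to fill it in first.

Sorting the duration column would be quick, but it would mix slow ordinary spikes with the ones I want. If I insisted on a notch too, I might lose most of my noradrenergic cells. What I need to know is whether each trough comes later than its first phase predicts.

I will go back to the waveforms, point the peaks upward, and add two columns. D2 will be the time from onset to the zero crossing after the peak, and D3 the time from onset to the trough. Uniform stretching cancels in D3/D2, so ordinary units should gather near 1.5. Units above about 1.7 go on my shortlist.

The support for that number is thin. Before opening any firing records, I will plot the ratios and put my boundary in the gap, or admit that there is none. Shortlisted units get the label "putative noradrenergic" only if they sit among stained neurons.

Finally, I will check that the ratios hold during both grooming and rest, and see whether reassigning marginal units changes my answer.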